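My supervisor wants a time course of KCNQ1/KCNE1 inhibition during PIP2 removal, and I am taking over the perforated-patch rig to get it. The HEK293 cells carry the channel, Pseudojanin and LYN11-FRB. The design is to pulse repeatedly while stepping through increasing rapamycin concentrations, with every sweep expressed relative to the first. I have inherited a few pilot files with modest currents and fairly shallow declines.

A quick curve through these files could label the channel weakly PIP2-dependent when it is so dependent that most of its current has already gone. Pseudojanin needs no rapamycin to be catalytically active, and together with the anchor it can all but eliminate this current during expression. Perforated patch preserves the cytosol but cannot undo what happened in the incubator. My zero-drug point therefore needs an outside reference, especially as this suppression is not seen in every lab.

I will transfect sister dishes with dead Pseudojanin plus anchor. From each condition I will record 10–25 fluorescent cells, including nearly silent ones, without drug and at a set time after access stabilises. For each voltage, the prior loss is 1 − (mean active pA/pF / mean dead pA/pF).

If there is no loss, I can run the series with dead controls on the same clock. Otherwise I must report it, and my curve describes only leftover current. Should too little remain, I will consider a voltage-sensitive phosphatase, or shorten expression and repeat the density comparison.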